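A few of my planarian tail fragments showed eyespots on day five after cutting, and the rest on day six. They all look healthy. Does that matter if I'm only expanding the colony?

No, it doesn't matter. Eyespots on day five or six are normal for tail fragments, and small differences in fragment size or cut position easily account for a day's spread. Keep them all together and carry on.

1. Wait until about two weeks after cutting to feed them, since tail pieces need to build a new pharynx as well as a head.
2. Give them beef or calf liver once or twice a week, removing leftovers and changing the water after an hour or two.
3. Cut again once they have regained their size, usually after three to four weeks of feeding.

Starve them for about a week before the next cut, because fragments with an empty gut are less likely to foul the water or become infected.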